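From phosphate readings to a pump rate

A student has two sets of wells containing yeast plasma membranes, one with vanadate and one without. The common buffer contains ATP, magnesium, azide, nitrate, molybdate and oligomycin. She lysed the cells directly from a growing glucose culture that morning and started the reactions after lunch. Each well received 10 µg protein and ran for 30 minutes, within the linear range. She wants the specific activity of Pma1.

Phosphate in each well comes from Pma1, other enzymes and the reagents. Let P be the pump's specific activity, R the activity resistant to all the inhibitors, and C the reagent contribution. For protein mass m and time t, the wells without vanadate contain

A = (P + R) × m × t + C.

Vanadate stops the pump, so the other wells contain

B = R × m × t + C.

Oligomycin-sensitive enzymes appear in neither expression because the common buffer already inhibits them. Subtraction cancels R and C, giving

P = (A − B) / (m × t).

This value would understate the activity of growing cells' membranes if the cells had been starved or the preparation stored frozen. Together, those treatments can push P below detection. Her membranes came straight from glucose-fed cells and were assayed within hours, so neither loss enters the calculation.

She can use the ordinary vanadate difference as it stands. With 0.010 mg and 30 minutes, she divides A − B, in nmol, by 0.30 to obtain nmol/min/mg.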